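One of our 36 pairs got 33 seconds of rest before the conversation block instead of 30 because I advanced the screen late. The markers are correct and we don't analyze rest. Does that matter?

No, that doesn't matter, so keep the pair. Three extra seconds of rest won't meaningfully affect the conversation, and your correct markers mean the analyzed data will still line up. Just note the 33 seconds in the session log and process them with the other 35 as usual.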